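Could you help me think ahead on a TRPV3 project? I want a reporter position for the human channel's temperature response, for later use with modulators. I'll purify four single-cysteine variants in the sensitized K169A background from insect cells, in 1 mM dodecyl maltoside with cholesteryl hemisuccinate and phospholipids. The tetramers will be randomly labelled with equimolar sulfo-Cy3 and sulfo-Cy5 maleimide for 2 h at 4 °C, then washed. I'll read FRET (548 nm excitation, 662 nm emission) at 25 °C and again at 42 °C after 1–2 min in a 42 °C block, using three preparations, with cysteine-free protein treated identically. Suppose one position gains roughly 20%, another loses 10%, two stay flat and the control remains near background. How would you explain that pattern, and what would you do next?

I picture the channel spending two cold hours in a lipid-supplemented micelle, being washed, settling at 25 °C and then warming for a minute or two. Could it aggregate or fall apart in that time? Dodecyl maltoside at 1 mM is roughly six times its critical micelle concentration, the sterol and lipids are stabilizing, and 42 °C is within TRPV3's working range. Dissociation should lower FRET at every position, while aggregation should tend to push the variants in a common direction. Opposite changes alongside two flat sites fit neither well, so I think damage is unlikely.

Is it still responding when I read it? A small sample warms within that time but cools quickly on transfer, so I'd keep the reading chamber at 42 °C. K169A already favours opening, so the channel starts sensitized, and its movement needn't represent the wild-type closed-to-open transition.

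The dyes feel the heat too. Cyanines, especially Cy3, dim as they warm, plausibly by tens of percent over this interval, although attachment to protein can soften that. Cysteine-free protein carries almost no dye and cannot show this. Dimming could account for a 10% loss or hide a small gain, but it works against a 20% rise.

My reading is therefore a position-specific, heat-driven rearrangement. At the gaining site, labels on different subunits probably move closer or reorient favourably. The losing site may move apart, subject to the dye correction, and the flat sites report little net change. Random labelling mixes adjacent and diagonal pairs, so I wouldn't calculate distances. I'd take the gaining position forward, normalize to directly excited Cy5, and run donor-only protein at both temperatures. I'd confirm intact tetramers by size exclusion after heating, since TRPV3's hysteresis means incomplete reversal needn't indicate damage. Then I'd record a temperature curve and test whether an agonist and an inhibitor shift it relative to vehicle.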